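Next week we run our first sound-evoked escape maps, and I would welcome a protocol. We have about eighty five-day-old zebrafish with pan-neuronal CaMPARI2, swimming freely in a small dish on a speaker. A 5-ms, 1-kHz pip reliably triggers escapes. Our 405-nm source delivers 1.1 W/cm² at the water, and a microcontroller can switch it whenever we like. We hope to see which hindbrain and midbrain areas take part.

Have the controller wait 750 ms after each pip, then switch the light on for 250 ms. The escape will be long over, which is intended. Labeling is usually strongest with a wait of 500-750 ms, whereas 250 ms leaves it fainter and less reproducible. Calcium and the indicator probably both need time to respond.

Deliver around 100 pips, leaving 45 s between them. In controls, illuminate during the 250 ms immediately before each pip, and compare escape rates to confirm that the visible flash has not changed the behavior.

Since other groups report mixed outcomes, spend this first batch checking the wait. Assign about ten fish each to 250, 500, 750 and 1,000 ms, plus controls, and decide now which auditory and reticulospinal areas you will judge. Confirm that those areas express green.

Align the stacks to an atlas and compute log2(R / median control R) for each area and fish, where R is red divided by green. Continue with the wait that gives high enrichment and little scatter.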